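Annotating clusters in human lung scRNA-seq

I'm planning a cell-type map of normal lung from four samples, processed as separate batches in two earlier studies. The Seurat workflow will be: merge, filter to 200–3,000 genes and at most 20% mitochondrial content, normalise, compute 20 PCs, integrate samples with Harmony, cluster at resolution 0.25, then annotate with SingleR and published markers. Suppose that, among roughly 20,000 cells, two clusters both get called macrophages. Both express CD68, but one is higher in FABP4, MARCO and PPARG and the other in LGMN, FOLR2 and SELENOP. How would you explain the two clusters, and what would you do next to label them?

SingleR can only assign labels present in its reference, so a general reference will often give distinct macrophage populations the same name. CD68 supports the shared identity, and the differing genes tell you the subtype.

FABP4, MARCO and PPARG fit alveolar macrophages, which live in the airspaces and depend on PPARG for the lipid handling needed to clear surfactant. LGMN, FOLR2 and SELENOP fit interstitial macrophages, which live within the tissue.

Could the split reflect the two source studies? A batch effect would have to survive Harmony and produce two coherent, opposing programmes that match known lung populations. That is unlikely. Differences in tissue sampling could readily change their proportions, but would not change what the markers mean.

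To finish the annotation, tabulate each cluster by sample and compare the two using normalised RNA expression. Make a dot plot of your six markers alongside C1QA and CD68 for shared identity, MCEMP1 and INHBA for alveolar cells, and F13A1 and STAB1 for interstitial cells. A lung-specific reference, such as the Human Lung Cell Atlas, can supply finer automated labels.

Keep the clusters separate under a common macrophage heading. Label the FABP4/MARCO/PPARG cluster alveolar macrophages and the LGMN/FOLR2/SELENOP cluster FOLR2-positive interstitial macrophages.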